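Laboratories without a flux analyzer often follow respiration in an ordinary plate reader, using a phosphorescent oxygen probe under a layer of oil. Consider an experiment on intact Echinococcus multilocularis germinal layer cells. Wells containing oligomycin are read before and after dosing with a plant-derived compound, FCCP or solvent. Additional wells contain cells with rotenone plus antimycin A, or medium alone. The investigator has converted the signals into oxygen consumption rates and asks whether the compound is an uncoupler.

Inhibitor-treated cells make a valid blank only when the inhibitors suppress respiration. Intact germinal layer cells can keep consuming oxygen at their full rate in rotenone plus antimycin A, although their response to FCCP shows that the mitochondria are active. Whatever the detector, subtracting such a blank removes real mitochondrial signal and leaves ratios with meaningless denominators.

Because this behavior is unexplained and known from just one laboratory's Seahorse work, establish it locally. Compare inhibitor and solvent wells, and confirm that the same stocks inhibit mammalian cells. Retain the conventional blank if parasite respiration falls to a clear plateau.

Otherwise, let every well serve as its own reference:

**Relative increase = (rate after dosing − rate before dosing) / rate before dosing.**

The starting rate must be well above that of medium alone. Titrate the compound and FCCP separately, include solvent and FCCP on every plate, and perform at least three independent experiments.

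Then measure membrane potential with TMRE, expressing each aggregate's fluorescence per unit area. Uncoupling is supported when oxygen consumption rises and this signal falls.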